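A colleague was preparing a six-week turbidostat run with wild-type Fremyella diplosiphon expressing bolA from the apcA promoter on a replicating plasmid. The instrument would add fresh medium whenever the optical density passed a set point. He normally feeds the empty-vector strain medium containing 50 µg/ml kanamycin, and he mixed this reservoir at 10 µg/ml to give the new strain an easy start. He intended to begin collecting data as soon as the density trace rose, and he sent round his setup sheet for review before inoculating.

The telling detail is that a cell-shape regulator is being strongly expressed from a replicating plasmid. Heavier selection probably favors cells with more copies, pushing BolA to lethal levels. Such a strain may be sustainable at only a tenth or so of the empty-vector dose, so even his fivefold reduction could lose the run. A rising trace would offer little reassurance, because early growth can overstate the lasting dose about fourfold. Continuous dilution keeps cells dividing under selection just as serial transfer does.

He should settle the feed concentration as follows.

1. Start the inoculum near one fifteenth of the empty-vector dose. Here, use 3.5 µg/ml as the probable ceiling and hold a backup near 2 µg/ml. If new transformants are needed, include low-dose plates as a precaution.
2. Set up side flasks in twofold steps from 50 to about 1.5 µg/ml. Repeat this for any other host, since one with less native BolA may tolerate more.
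3. Grow plasmid-free cells at each concentration, because the lowest ones may fail to select.
4. Take every flask through several subcultures, centrifuging a sample at each. Blue or pink supernatant means that lysing cells have released phycobiliproteins. Continue this check on the reactor outflow.
5. Fill the reservoir at a dose that allows repeated growth without lysis and retains the plasmid. If plasmid-free cells survive it too, use early-passage cells in shorter runs and verify the plasmid often. Do not raise the dose into the lytic range.
6. Confirm elevated BolA by immunoblot against the empty-vector strain, since having the plasmid does not prove overexpression. Run the control reactor at the same low dose.

These figures rest mainly on observations of one protein in one species, and the copy-number explanation has not been tested directly. His own passaged flasks should decide the final concentration.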